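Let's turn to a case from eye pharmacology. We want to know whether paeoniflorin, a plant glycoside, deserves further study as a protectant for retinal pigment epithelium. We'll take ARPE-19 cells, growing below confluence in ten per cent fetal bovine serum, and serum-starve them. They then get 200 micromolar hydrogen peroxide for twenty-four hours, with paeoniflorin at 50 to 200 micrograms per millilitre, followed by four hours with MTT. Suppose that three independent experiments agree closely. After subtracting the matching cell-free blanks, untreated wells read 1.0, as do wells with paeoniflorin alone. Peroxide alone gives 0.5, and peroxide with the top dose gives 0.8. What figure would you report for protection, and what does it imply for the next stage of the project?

Let's put the numbers up. Peroxide takes us from 1.0 to 0.5, so we lose 0.5. The top dose brings us to 0.8, so we recover 0.3, and 0.3 divided by 0.5 is 60%.

Could we be fooled by the dye? MTT measures reducing activity, so extra growth or direct dye reduction could resemble rescue. We would need an extra 0.3 of signal, yet paeoniflorin alone adds nothing and we have subtracted matching blanks. That explanation is unlikely, although we can't yet separate more surviving cells from healthier metabolism in the survivors.

Now let's consider the cells. Sparse, starved ARPE-19 cultures are more sensitive to peroxide than mature, polarised epithelium, and the benefit could shrink in a differentiated layer. That would matter greatly if we were claiming protection in the eye. But both peroxide groups share the same culture state, so it doesn't create the difference between them, and we are only deciding whether to investigate further.

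So we report that paeoniflorin at 200 micrograms per millilitre prevented 60% of the peroxide-induced loss of MTT signal, raising it from 50% to 80% of control. That justifies the next stage. We'd run a full dose response in differentiated RPE monolayers, retitrate the peroxide to give comparable injury, and measure cell death and barrier function directly, looking for activity below this fairly high dose of about 420 micromolar.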